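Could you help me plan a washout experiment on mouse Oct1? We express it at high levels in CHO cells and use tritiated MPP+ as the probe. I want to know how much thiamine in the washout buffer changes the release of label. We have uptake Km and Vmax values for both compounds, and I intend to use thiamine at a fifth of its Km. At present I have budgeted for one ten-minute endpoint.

The usual forecast assumes that outside substrate speeds release in proportion to S/(Km + S), about 17% here. Its flaw is that uptake constants do not describe the transporter's inner face. With OCT1, a second substrate this far below Km can slow release enough to roughly double retention within two minutes. Evidence for that size is narrow, so check it for your pair and species.

1. Estimate internal thiamine as Vmax × S/(Km + S) × time, divided by cell water. An influx of 120 pmol/min/mg into an assumed 6 µL/mg would give up to 20 µM in a minute, before metabolism.

2. Run uptake with 2 µM probe and 20 µM partner, then exchange their roles. Percent inhibition is 100 × [1 − (treated − empty vector)/(untreated − empty vector)].

3. Leave those values unclipped. Reproducible negatives mean enhanced accumulation and provisionally predict greater retention, while values above 100% may mean stimulated efflux. Confirm enhancement over roughly 0.3 to 50 µM of both compounds.

4. Measure release even if uptake is unaffected, because this is the deciding experiment. Load for 60 minutes, wash twice, and add buffer with or without thiamine. Count the remaining label at 2, 5 and 10 minutes and divide treated by buffer values.

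5. Spend extra wells on zero, 20 and 40 seconds, since your single endpoint would hide an early separation. Single-exponential loss gives ln(ratio) = (k_buffer − k_treated) × t. A ratio that jumps and levels off needs a different model.

6. Repeat the washout in empty-vector CHO cells and measure thiamine inside the cells.

Your pair may turn out to stimulate release or not interact. If retention does rise, blockade from inside is a plausible explanation, although these measurements will not prove the site.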